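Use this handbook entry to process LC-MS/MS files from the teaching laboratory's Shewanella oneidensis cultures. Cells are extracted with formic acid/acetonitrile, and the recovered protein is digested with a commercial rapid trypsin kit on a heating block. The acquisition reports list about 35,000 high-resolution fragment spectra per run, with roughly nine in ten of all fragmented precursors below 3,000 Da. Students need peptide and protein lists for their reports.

Quick, heated digests need a generous missed-cleavage allowance when they leave mostly long, partly cut peptides, which an ordinary search never considers. The warning sign is a large share of precursors above 3,000 Da. Here, about nine in ten fall below that mass, as expected after thorough digestion, so the routine settings apply.

1. Save the acquisition report with the analysis. Its masses include unidentified precursors, so they support the choice of settings independently of any search.
2. Choose trypsin with two missed cleavages. This covers the occasional skipped site, whereas allowing five would enlarge the search for little return.
3. Retain the normal peptide mass, length and charge ranges, because they already suit precursors of this size.
4. Search the Shewanella proteome together with contaminants and decoys. Contaminant entries account for keratin and trypsin, while decoys provide the error estimate.
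5. Filter peptides and proteins separately to a 1% false discovery rate, because controlling one level does not control the other. Export both lists for the students.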